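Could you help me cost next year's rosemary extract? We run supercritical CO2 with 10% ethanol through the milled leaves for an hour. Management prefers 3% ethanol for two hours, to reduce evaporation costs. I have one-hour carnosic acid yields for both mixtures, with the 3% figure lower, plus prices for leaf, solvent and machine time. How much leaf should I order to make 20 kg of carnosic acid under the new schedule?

The usual forecast extends both yields toward one shared maximum, which could leave you badly short of leaf. Less ethanol can lower the maximum itself, although sometimes extraction continues and almost catches up. The evidence is mixed, so check before ordering.

Collect timed fractions for two hours with each mixture, at production's solvent-to-leaf ratio. Plot cumulative yield per kilogram and estimate each plateau separately. If the 3% curve flattens within an hour, expect only about 10% more from the second. Otherwise, add up its measured late fractions. Divide 20 kg by that curve's two-hour yield to size your order.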